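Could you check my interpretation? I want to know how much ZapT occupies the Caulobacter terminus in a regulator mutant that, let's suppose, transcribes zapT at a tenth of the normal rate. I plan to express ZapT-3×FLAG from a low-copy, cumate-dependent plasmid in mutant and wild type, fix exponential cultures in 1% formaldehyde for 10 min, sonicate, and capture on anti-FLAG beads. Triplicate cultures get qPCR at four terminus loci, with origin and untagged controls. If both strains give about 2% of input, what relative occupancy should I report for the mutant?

Let's imagine we report equal occupancy, with clean origin and untagged controls, and turn out to be wrong. Working backwards, the qPCR counts DNA captured through FLAG, and all the FLAG-tagged protein comes from the cumate promoter. The mutant's defect acts on transcription from the native zapT promoter, so we have bypassed the very thing we wanted to measure. Both strains receive a similar supply of tagged ZapT, and their native protein is invisible to the beads. Neither control can reveal this, and it is built into the design.

We might also worry that plasmid expression pushes ZapT onto unusual sites. A low-copy plasmid and a low origin signal would argue against widespread spillover, and even perfectly normal targeting would leave the bypass in place.

So we shouldn't report a relative occupancy of 1 for native ZapT. The matching 2% values show only that supplied ZapT can bind the terminus about equally well in both backgrounds. True occupancy in the mutant is probably lower, but we can't assume a tenth, because protein turnover, cooperativity and site saturation all intervene. To get the number, we should tag zapT at its native locus under its own promoter in both strains, check protein levels by immunoblot, and repeat the ChIP.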